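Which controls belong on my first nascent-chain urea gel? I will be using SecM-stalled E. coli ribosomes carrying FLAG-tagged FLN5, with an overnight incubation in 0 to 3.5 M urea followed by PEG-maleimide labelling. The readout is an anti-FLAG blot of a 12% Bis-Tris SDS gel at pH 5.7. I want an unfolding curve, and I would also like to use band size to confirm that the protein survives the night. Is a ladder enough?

Give every sample a neighbouring lane containing a portion digested with RNase A. Do the digest after the overnight incubation and after quenching the PEG-maleimide, since a freed chain may fold differently.

A ladder alone will mislead you. Even in SDS, the peptidyl-tRNA of these complexes runs lower after intermediate urea, which looks a lot like clipping of the protein. Digestion removes this shift. Nobody knows what happens to the tRNA, and both a shape change and nicking by stray RNase remain untested ideas.

First check that the undigested bands sit above their digested partners. If they don't, the digest failed or the tRNA was already gone. Then judge protein size from the digested lanes. After complete digestion, anything below the full-length, unlabelled chain suggests proteolysis or truncation, whereas a dip confined to undigested lanes comes from the tRNA.

For your curve, box the undigested bands one lane at a time and calculate labelled signal over labelled plus unlabelled. These controls cannot certify intact ribosomes, so fit only the points under about 3 M.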